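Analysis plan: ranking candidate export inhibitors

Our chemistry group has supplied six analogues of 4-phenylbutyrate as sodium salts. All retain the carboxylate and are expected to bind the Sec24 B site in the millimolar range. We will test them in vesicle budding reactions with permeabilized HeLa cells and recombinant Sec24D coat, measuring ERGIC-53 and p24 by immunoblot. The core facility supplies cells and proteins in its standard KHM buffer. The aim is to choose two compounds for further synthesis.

Packaging measured at the B site can depend on the buffer's anion, because the arginines that recognize cargo and drug carboxylates also bind acetate. KHM supplies about 110 mM of it, which could depress baseline capture and make useful analogues appear inactive. Removing it is therefore our first requirement.

**Buffer.** Reactions will use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Cells may be permeabilized in KHM but will be washed and resuspended in the chloride buffer. All coat stocks will be exchanged into chloride, and NaCl will equalize sodium across doses.

**Reactions.** Each 100 µL will contain cells equivalent to 25 µg protein, 2 µg Sar1, 2 µg Sec23/24D, 4 µg Sec13/31, 0.2 mM GTP, 1 mM ATP and an ATP-regenerating system. Compounds will be titrated around 10 mM. Incubation will last 10 minutes at 37°C to limit post-ER contamination, after which vesicles will be separated and blotted.

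**Controls.** Sec24D L750W will define complete blockade. The parent drug at 10 mM should roughly halve packaging, although that expectation comes from CHO cells and may not transfer. Ribophorin I and a coat-free reaction will check membrane integrity. We will not use calnexin, BiP, GRP94 or ERp57 for this, since blockade increases their packaging.

**Calculation.** Blocking the site also lowers vesicle yield. Each cargo's treated/control ratio will therefore be divided by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, after confirming that these four move together. Compounds will be ranked by the concentration that takes corrected packaging halfway from the untreated level to the mutant level.

**Uncertainty.** Neither acetate's affinity nor its effect on budding is established, so we will not convert KHM results numerically. We will measure the interference directly by testing the parent drug and its salt control in both anions at equal ionic strength.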